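A reverse transcriptase finishes a 60-nucleotide template and jumps to a 40-nucleotide acceptor, giving a product about 100 long. But it can also jump into another copy of the first template and reach the same length. Count the whole gel band, and you overstate jumping to the acceptor.

Water chemists face something similar with a scarce variant of microcystin, a cyanobacterial contaminant. Molecules missing a methyl group elsewhere weigh the same, leave the column with it and break into the same commonly measured pieces, so they swell its total. Both assays pool things of different origin under the expected name.

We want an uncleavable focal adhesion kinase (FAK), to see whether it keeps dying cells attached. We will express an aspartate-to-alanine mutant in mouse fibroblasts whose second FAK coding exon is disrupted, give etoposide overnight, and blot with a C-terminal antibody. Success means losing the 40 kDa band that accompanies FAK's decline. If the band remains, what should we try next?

Notice that success depends on a signal having just one source. Where another species occupies the same position, removing the intended source leaves the signal standing. Our band corresponds to the 100-nucleotide product, and our antibody to those shared pieces. We would infer that we had missed the site, and mutate one aspartate after another.

What no analogy could tell you is that the FAK gene has an internal promoter, which this disruption spares. Etoposide induces its 40 kDa product, FAK-related non-kinase or FRNK, while full-length FAK is separately degraded. The pair looks like cleavage, and caspase activity cannot decide the matter.

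So next, treat the host cells carrying only empty vector, beside those with wild-type and mutant FAK. Expect the band in all three, including the cells with no FAK to cut. Check for induction of FRNK's unique first exon by RT-PCR, and suspend mutagenesis until you have a band that depends on the parent.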